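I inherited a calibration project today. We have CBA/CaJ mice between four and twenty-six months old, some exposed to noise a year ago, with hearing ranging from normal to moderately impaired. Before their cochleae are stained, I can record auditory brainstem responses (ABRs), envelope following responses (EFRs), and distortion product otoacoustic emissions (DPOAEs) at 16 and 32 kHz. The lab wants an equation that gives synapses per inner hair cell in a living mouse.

These animals should have broad loss, which makes ABR level my main decision. Playing 80 dB SPL is tempting because loud tones depend less on outer hair cells. Yet wave 1 at 60 dB SPL should predict better despite the mixed thresholds, trimming roughly half a synapse from the error and leaving about two. That is comparable to the best EFR, so recording only at 80 would sell the ABR short.

First, I will record at 60 and inspect the worst ears, collecting more sweeps before turning anything up. If anesthesia time permits, I will add 70 and 80 as separate candidates. Collapsing them into a slope is unlikely to help.

Second, I will pair each recording with histology at the same frequency and fit synapses = b0 + b1 × amplitude + b2 × DPOAE. The last term can be emission threshold or emission level at L2 = 40 dB SPL. It is optional for wave 1 but belongs in any EFR model.

Third, I will add an EFR only with time to spare, since the extra gain is small. It would use a 70 dB SPL carrier with 1000 Hz rectangular modulation, full depth, and a 25% duty cycle. Its score is 20 log10 of the summed amplitudes at the first five multiples of 1000 Hz, without noise-floor normalization.

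Fourth, I will compare root-mean-square errors by repeated ten-fold cross-validation, keeping each animal's data together and picking levels from training data only. I need to outperform intercept-only and DPOAE-only fits, and I will plot residuals against threshold, frequency, and exposure history.

That check matters because the evidence for 60 is narrow and lower levels are untested. I will label the equation as unsuitable for fresh, focal noise lesions, where it would overestimate the surviving synapses.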